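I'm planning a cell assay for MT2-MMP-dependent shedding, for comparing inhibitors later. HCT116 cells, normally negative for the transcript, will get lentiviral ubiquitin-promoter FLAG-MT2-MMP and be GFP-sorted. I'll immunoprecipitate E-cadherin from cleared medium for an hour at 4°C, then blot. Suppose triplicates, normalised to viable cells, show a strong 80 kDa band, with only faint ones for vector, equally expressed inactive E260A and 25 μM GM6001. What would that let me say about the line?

Let's start with what the band is. Full-length E-cadherin runs at about 120 kDa, so an 80 kDa species in cleared medium, captured and detected with ectodomain antibodies, fits the shed fragment. Debris would mainly contribute full-length protein. Vector gives us background shedding, equally expressed E260A shows that the protein needs its active site, and GM6001 shows that we can suppress the signal with a drug.

We might worry that a tagged protease driven by a ubiquitin promoter cuts something that it would spare at native levels. That is possible, and it would matter if we were claiming a physiological role. Here, though, we are building an inhibitor assay in cells that normally lack the enzyme. Forced expression supplies our signal, and the cleavage only has to depend on MT2-MMP activity, which E260A establishes.

Could MT2-MMP instead activate another protease that makes the cut? We can't exclude that, and GM6001 is too broad to tell us. Even so, the shedding would still depend on MT2-MMP, so this only limits claims about direct cleavage or a compound's selectivity.

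We could therefore say that the line sheds E-cadherin ectodomain in a way that requires catalytically active MT2-MMP and is inhibitable, with low background. That makes it a suitable basis for comparing inhibitors. We would run dose responses within the linear range of the immunoprecipitation and blot, using DMSO as full activity and E260A as baseline, and report the results as cellular potencies in this engineered line.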